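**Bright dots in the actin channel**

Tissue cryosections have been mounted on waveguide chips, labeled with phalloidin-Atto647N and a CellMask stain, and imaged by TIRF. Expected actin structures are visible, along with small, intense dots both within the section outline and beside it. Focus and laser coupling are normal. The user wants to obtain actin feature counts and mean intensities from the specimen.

The common response is to blame sticky Atto647N and replace it, but Atto565 phalloidin gives the same dots. The probable cause is using phalloidin together with CellMask.

**Remedy:** Prepare two successive sections on individual chips. Stain one for actin and the other for membranes, never letting them share a bath, and quantify the former. In existing images, exclude scattered dense dots and identify them as likely co-staining artifacts.

**Verification:** Evidence for this diagnosis is sparse. Acquire phalloidin-only and dual-stained images identically, and seek a different source if both contain dots.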